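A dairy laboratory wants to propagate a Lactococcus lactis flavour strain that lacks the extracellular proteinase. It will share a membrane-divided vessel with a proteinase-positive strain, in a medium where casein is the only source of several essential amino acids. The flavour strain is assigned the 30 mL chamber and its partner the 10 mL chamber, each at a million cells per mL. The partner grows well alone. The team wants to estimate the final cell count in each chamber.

The estimate has to begin with who supplies the food and who eats it.

Let D be starting density and V be volume, with p marking producers and n non-producers. Peptide supply depends on the DpVp cells that make proteinase. Because peptides cross the membrane, demand comes from all DpVp + DnVn cells. If enzyme output per producer stays constant and sharing is even, supply per cell relative to a pure producer culture is

DpVp/(DpVp + DnVn) = 1 − f, where f = DnVn/(DnVn + DpVp).

Equal densities cancel, leaving f = 30/40 = 0.75. Each cell initially receives about a quarter as much, while producers still bear the whole enzyme cost. If too little remains for them to multiply, supply cannot expand and both chambers may stall. Extrapolating from the partner alone misses this feedback. Exchanging chambers gives f = 0.25 and triples the initial supply per cell, making it the safer starting arrangement.

The argument does not locate a threshold. For Bacillus on protein, growth can become unmeasurable around 80% non-producers, but that rough guide rests on narrow evidence. Laboratories working on other organisms get differing outcomes, including mixtures that equal or exceed pure producers. Establish the Lactococcus response as follows.

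1. Confirm that the flavour strain cannot grow alone in this medium.
2. Keep one layout, since swapping changes position as well as ratio. Adjust densities to span low to high f at several casein concentrations.
3. Count both chambers until each mixture plateaus, so that delay is not scored as loss.
4. Sum density times volume for total yield. Divide final f by initial f for non-producer relative fitness, which can exceed one while yield falls.
5. Where growth fails, compare with producers facing sterile medium to account for dilution, and repeat with free amino acids, which should support both strains.

Base the forecast on those measured plateaus.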